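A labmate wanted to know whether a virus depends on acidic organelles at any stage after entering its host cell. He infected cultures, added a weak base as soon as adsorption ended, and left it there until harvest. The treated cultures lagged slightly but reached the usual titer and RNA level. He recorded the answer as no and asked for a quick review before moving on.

Most people would begin just as he did, reasoning that a drug present throughout must test every stage. However, cells that have sat in a weak base for hours may respond differently from cells meeting it for the first time. A dose tolerated from the outset can severely depress titer, RNA and capsid production when introduced during exponential growth. How widely this applies is unknown, so he must check directly.

He should map one synchronized growth cycle, then give parallel cultures their first dose at five points: after adsorption, ahead of the climb, midway up, at the top and on the plateau. Each needs a control with the same medium change, and all share one harvest time. Comparing log10(treated/control) across start times will expose a sensitive period. Samples taken at dosing will distinguish stalled production from loss.

The lag could reflect slower entry, which he can test by cold binding, brief warming with drug and washout. His negative answer stands only if the timed doses also fail and pH measurements confirm neutralization.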